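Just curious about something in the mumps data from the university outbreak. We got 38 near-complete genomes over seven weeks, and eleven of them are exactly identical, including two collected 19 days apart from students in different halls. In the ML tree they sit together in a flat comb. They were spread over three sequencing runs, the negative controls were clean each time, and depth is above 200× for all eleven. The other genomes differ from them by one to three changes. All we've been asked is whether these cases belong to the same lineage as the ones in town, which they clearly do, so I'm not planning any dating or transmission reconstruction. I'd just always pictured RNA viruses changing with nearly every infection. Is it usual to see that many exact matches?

Yes, that's entirely usual for mumps. It accumulates very roughly 5 to 15 substitutions per genome per year, and successive cases are about 18 days apart. That works out at less than one change per transmission, so two identical genomes 19 days apart are unremarkable. Seven weeks is only about three generations of infection, and a set of exact matches with others one to three changes away is just what you'd expect.

Your picture is right for what happens inside a person, where the virus makes mutants constantly. Most stay rare or are harmful, though, and few get passed on. A consensus genome shows only the majority base at each position, so that variety is largely invisible.

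The flat comb is simply how the tree displays sequences it has no information to separate, and any branching order within it is arbitrary. With three runs, clean negatives and that depth, I see no reason to suspect contamination or repeat anything.

Your lineage conclusion stands, so go ahead and report it. It may be worth adding a sentence that identical genomes are expected in a mumps outbreak and don't establish direct transmission, in case someone reads the matches between halls as evidence of contact.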